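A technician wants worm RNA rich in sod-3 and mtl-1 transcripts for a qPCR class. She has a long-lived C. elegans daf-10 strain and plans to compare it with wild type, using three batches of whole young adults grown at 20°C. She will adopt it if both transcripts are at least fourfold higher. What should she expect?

These genes usually serve as indicators of DAF-16, and an indicator can stay quiet while the underlying process runs. Young brain organoids, for example, can contain a hormone-making enzyme yet release no detectable product, possibly because they retain or destroy it. In daf-10 worms, flat reporters likewise conceal a need for daf-16, and studying that requires repressed targets and genetic tests as well.

The error arises, however, only when the reading is used to judge the regulator. The technician wants the transcripts themselves, and no undetected DAF-16 activity could make her RNA richer in them than it measures.

She should expect roughly wild-type levels of both. She can run the comparison unchanged and reject the strain for her class if it misses the fourfold threshold.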